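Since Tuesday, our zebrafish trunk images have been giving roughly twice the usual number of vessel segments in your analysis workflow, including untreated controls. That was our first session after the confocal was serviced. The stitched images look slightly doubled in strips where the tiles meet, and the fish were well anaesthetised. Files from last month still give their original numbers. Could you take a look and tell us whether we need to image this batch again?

You probably don't need to image again, provided you saved the individual tiles. The doubled strips suggest that the service changed the scan rotation or calibration relative to the stage. Misaligned tiles duplicate vessels, and the tracer splits the copies into many small segments. Last month's unchanged results clear the analysis itself.

To check, analyse a few unstitched control tiles and compare them with equivalent regions from last month. If those counts are normal, restitch in Fiji's Grid/Collection Stitching with "Compute overlap" on, or use BigStitcher if you need to correct rotation. Confirm that the seams are clean and control counts recover, then reprocess the whole batch.

If single tiles also count high, zoom in for comb-like vessel edges, which indicate a bidirectional scan phase error and can often be corrected by shifting alternate lines. Also compare pixel size, laser power, gain and averaging with an old file, since reset settings can add noise that gets traced.

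If you only have fused images, measure the same intersegmental vessels in each fish, avoiding the seams. Reimage only if too little remains, using stage-matched fish, and keep the current ones until you've checked.

Before the next session, ask the engineer to verify stage alignment and pixel size with a grid slide, and save raw tiles with 10 to 15% overlap.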